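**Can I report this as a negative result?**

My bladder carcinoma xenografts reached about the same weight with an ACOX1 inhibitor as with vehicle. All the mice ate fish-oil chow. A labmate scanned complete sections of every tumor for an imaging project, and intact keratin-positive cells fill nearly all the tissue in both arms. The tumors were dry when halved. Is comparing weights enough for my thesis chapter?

**Best answer**

Matching weights arise either when tumors contain similar amounts of cancer or when something replaces the lost cells. The latter can happen with ACOX1 inhibition on fish oil, apparently through fluid, necrosis and possibly stroma. Efficacy must then rest on non-necrotic, pan-keratin-positive cells across whole sections. Your tumors, however, are dry and equally full of intact cancer cells, so weight is a fair measure. Compare log weights, using one value per mouse, and report the ratio with its confidence interval. If that interval includes one, say that no effect was detected.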